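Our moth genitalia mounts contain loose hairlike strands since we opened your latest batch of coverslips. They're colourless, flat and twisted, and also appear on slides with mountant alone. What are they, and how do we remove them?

They're almost certainly cotton fibres, which look like colourless, flattened, twisted ribbons. Their presence in mountant alone rules out the moths. Given the timing, the likeliest source is lint on the new coverslips or their packing, followed by a cloth used to wipe them, or mountant contaminated by the applicator.

To find out, make three blanks on washed slides, using a new coverslip straight from the box, a washed new one, and one from an old or different batch. Fibres only in the first implicate the new batch. If all three have them, repeat with fresh mountant and a clean glass rod. You can often see the lint directly by lighting a dry coverslip from the side against black.

Clean the coverslips by swirling them in warm water with a drop of detergent, rinsing twice in distilled water, and dipping them in 95% or absolute ethanol. Handle them with forceps and let them dry on edge under a cover. Don't wipe them with cloth or tissue, which puts lint back. Keep dishes covered and cotton wool off the bench, and replace any working mountant that has picked up fibres.

Finished slides can stay as they are unless a strand hides something important, since cotton won't harm the specimen. In a wet mount, lift the coverslip, pick out the strand with a fine needle and apply a clean cover. For a hardened mount, soak the cover off in the matching solvent, Euparal essence for Euparal or xylene in a fume hood for Canada balsam. Photograph the specimen first and allow a day or more, without prising. Remove only the flat, twisted strands, as tapered or golden bristles may be part of the specimen.

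If the blanks do point to the coverslips, send the lot number and a photograph with a request for replacement, and keep a few unwashed as evidence.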